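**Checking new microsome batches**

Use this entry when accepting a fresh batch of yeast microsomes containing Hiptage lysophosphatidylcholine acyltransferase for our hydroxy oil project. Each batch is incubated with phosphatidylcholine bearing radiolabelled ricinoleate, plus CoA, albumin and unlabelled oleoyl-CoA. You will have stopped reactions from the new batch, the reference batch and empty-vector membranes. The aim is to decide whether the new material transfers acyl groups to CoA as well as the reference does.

The counts in these samples arise from two successive reactions. The plant enzyme is thought to form ricinoleoyl-CoA, which yeast thioesterases then hydrolyse about five times faster than oleoyl-CoA. Albumin and unlabelled ester fail to preserve it, so even an excellent batch looks inactive by acyl-CoA alone.

1. Extract with acetic acid and chloroform/methanol, saving both layers and the protein, because the label is divided among them.
2. Isolate and count free ricinoleic acid from the chloroform by thin-layer chromatography. This band holds nearly all the released label.
3. Wash the aqueous layer and protein three times with chloroform to remove stray lipid. Saponify, acidify, extract, separate and count to measure surviving acyl-CoA.
4. Compare batches using (free acid dpm + acyl-CoA dpm − empty-vector dpm) / specific radioactivity, at equal protein and time. This sum is unaffected by how much ester was hydrolysed.
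5. Repeat with the CoA scavenger dithionitrobenzoic acid in excess over thiols. Accept a batch only if release falls to traces, since phospholipases can also produce free acid.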